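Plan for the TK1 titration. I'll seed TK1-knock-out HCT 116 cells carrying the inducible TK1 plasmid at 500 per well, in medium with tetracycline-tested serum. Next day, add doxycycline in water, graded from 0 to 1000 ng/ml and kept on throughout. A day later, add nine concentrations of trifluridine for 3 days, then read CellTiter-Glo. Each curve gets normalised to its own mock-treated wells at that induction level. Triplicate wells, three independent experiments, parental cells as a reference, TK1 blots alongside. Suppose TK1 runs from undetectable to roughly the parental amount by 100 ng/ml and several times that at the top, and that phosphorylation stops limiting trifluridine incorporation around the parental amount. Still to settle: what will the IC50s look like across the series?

A seeded cell attaches overnight and keeps dividing without TK1, because it makes thymidylate de novo. Doxycycline then gives it a day to accumulate the enzyme. When trifluridine arrives, TK1 phosphorylates it, and the cell incorporates it into DNA during S phase. Three days allows several such rounds.

One concern is whether the cell remains induced and cycling throughout. Doxycycline stays present, and its gradual decay is unlikely to remove enough TK1 to reorder the series. Starting from 500 cells, five days of growth gives roughly 10,000–30,000, which should keep a standard 96-well culture growing for most or all of the exposure.

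At 1000 ng/ml, doxycycline could also mildly impair mitochondrial translation and slow growth. Normalising within each induction level removes the baseline ATP difference. Only substantial slowing would appreciably alter drug sensitivity, which is unlikely at this dose and would show in the raw mock-treated readings.

The IC50s should therefore fall and then level off. Uninduced cells should be the most resistant, near the knock-out value, although leak below the blot's detection limit could lower this somewhat. As TK1 rises, the IC50 should drop to roughly the parental value by about 100 ng/ml. From 100 to 1000 ng/ml it should stay approximately flat despite stronger TK1 bands, because phosphorylation no longer limits incorporation. The informative doxycycline doses lie mainly below 100 ng/ml, and the trifluridine range needs to span both parental and knock-out sensitivities.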